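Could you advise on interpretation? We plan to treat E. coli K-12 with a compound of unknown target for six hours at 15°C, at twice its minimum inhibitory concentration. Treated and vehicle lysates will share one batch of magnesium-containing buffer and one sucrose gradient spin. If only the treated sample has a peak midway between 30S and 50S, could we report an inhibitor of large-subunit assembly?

Many would ask whether the buffer had loosened the subunits, but a buffer fault alone should show in your vehicle too. My concern is that a single physical property would be carrying the whole identification. Distinct objects can share it, and we tend to see only the familiar candidate. A fatty-acid-linked oligonucleotide travels in plasma in an albumin-sized peak, yet can do so with albumin absent, possibly on other proteins of similar size.

Your familiar candidate is the 50S precursor. However, with your timing and temperature, the cell-wall antibiotic vancomycin can also produce a particle near 40S. Evidence is sparse and lysis only a proposed cause, but you could be claiming an assembly inhibitor when you have an envelope poison.

You could report only an abnormal particle, because drugs without ribosomal targets can make one. Add vancomycin and chloramphenicol controls, allowing that both may show peaks. Supply [14C]-uridine with the drugs and look for appearance within five minutes to an hour. Test the fraction for unprocessed 23S rRNA and DeaD, and for maturation during a three-hour drug-free chase with 1000-fold unlabeled uridine. Before calling the effect direct, confirm that translation remains intact.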